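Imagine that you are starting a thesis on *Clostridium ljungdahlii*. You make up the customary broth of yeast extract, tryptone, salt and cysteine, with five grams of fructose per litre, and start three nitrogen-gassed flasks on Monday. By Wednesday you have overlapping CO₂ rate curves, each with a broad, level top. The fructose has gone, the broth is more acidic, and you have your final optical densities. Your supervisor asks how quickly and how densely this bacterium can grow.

That level top is what catches a fermentation specialist's eye. Multiplying cells release CO₂ faster and faster, and running out of sugar brings a sudden fall. Yours worked at a fixed pace for hours with fructose still available, so something else had stopped them multiplying.

You will want to blame the acid. But this broth contains too little iron for this organism, and cells short of iron go on fermenting. Every flask has the same shortage, which is why your curves agree so nicely.

So divide one starter culture between the old recipe and the same recipe with twenty micromolar ferrous iron. That is eight milligrams of ammonium iron(II) sulfate hexahydrate per litre. Follow gas, sugar and density again. Expect to finish in around half the time, with over half as much biomass again. Doubling the yeast extract and tryptone would only delay the stall.

The evidence for that dose is narrow, and ingredient lots vary, so check that your rate now rises until the fructose is spent. Then take those figures to your supervisor.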